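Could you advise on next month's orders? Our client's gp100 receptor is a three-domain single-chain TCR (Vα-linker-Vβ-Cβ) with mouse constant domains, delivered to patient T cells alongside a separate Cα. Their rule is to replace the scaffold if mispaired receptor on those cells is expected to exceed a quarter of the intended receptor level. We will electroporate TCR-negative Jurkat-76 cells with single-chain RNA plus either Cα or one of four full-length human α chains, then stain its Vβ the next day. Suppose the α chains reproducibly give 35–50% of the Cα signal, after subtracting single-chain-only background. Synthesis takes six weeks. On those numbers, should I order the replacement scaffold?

The client's threshold concerns two receptor species on the same patient T cell, whereas the assay measures each in a separate Jurkat-76 sample. The question is whether the ratio carries over.

The signal itself is probably real. Jurkat-76 has no endogenous receptor to contribute Vβ staining, the single-chain-only background has been subtracted, and agreement across four α chains argues against one unusually sticky partner. Differences in RNA delivery or antibody access could shift the percentages, but would hardly create a reproducible rescue. Human α chains can therefore bring this scaffold to the surface.

The conditions under which they do so are unusually favourable, however. In the test sample, the human α chain has no β chain of its own, the single chain has no mouse Cα, and no other receptor claims CD3. Each chain has only one route to the surface. In a patient cell, the endogenous α has its natural β partner, the single chain has the supplied mouse Cα, and all the assemblies compete for limited CD3. Mouse constant domains tend to pair preferentially with each other and to compete well for CD3, so these changes should disadvantage the mixed receptor most. Every Jurkat sample lacks this competition, which is why neither replication nor background subtraction exposes the problem.

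The observed 35–50% thus measures the capacity to mispair when nothing better is available. Falling below 25% requires only a 1.4- to twofold relative reduction, which two competing partners could readily provide. Poor Cα expression in the product could weaken that protection, so the reduction is expected rather than demonstrated. The six-week lead time raises the cost of a late order, but does not make these numbers meet the client's rule.

Do not order the replacement on these numbers. Mispairing on patient cells is more likely than not to fall below a quarter, although confidence is only moderate because that setting has not been measured. Before telling the client that the scaffold passes, quantify mispaired against intended receptor in primary T cells given both components at the intended ratio, with tagged Cα to distinguish the two.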